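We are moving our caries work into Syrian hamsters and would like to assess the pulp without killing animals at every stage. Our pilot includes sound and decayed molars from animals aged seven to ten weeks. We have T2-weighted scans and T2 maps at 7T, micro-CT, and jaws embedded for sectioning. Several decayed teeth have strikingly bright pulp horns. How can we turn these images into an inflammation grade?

Begin by finding out whether your sound hamster horns are equally bright. In young rats, healthy horns are bright in nearly every scan and look similar under moderate caries. Worsening inflammation enlarges the bright area without detectably raising its peak, and the worst tissue turns dark. A scale based on brightness could therefore grade healthy pulp above severely inflamed pulp. The rat evidence is limited, and your pilot must test whether it transfers.

1. Sort lesions on micro-CT into those reaching middle-third dentin, inner-third dentin or pulp, without viewing the MRI. Analyze teeth with open apices separately, checking the roots directly because rat age limits may not apply.

2. Map horn brightness in age-matched sound molars, reserving some for a later test.

3. Trace each pulp through consecutive slices and assign a provisional pattern. Brightness within the normal horn outline is indistinguishable from health. Extension through the coronal pulp suggests spreading inflammation. Focal darkness around an exposure suggests severe inflammation.

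4. Record the ratio of the pulp maximum beneath the lesion to the deep masseter maximum in the same slice. A mean would be pulled down by even a little dentin. Keep the region local, or nearby bright pulp will conceal a dark patch. Use the T2 maps to check that the muscle is stable across animals and ages.

5. For an exploratory measure of spread, divide the number of coronal pulp voxels above a muscle-normalized threshold by the total number of coronal pulp voxels. Derive the threshold and normal range from sound hamsters.

6. Confirm that the reserved teeth come out negative. Then examine matched sections with leukocyte, macrophage and MMP9 stains validated for hamster tissue. If the rat pattern holds, inflammatory cells will follow the widened bright area and crowd the dark zones, where MMP9 will also appear.

Even if the grades agree with the sections, keep using histology to detect early pulpitis.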